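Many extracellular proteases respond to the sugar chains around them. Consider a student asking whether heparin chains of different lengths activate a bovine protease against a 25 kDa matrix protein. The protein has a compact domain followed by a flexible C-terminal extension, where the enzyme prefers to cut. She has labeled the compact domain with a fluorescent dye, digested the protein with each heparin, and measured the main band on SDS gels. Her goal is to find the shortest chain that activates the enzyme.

The position of a label determines which cuts an assay can see. Cofactors can alter the depth of cleavage as well as its speed. Short blunt DNA, for example, activates SPRTN chiefly to remove about 2 kDa from the end of histone H1. If a short heparin acted similarly, the student's product would retain its dye and run almost alongside the starting protein. She would overestimate the minimum chain length, even if longer chains gave obvious fragments.

Whether her enzyme behaves this way must be tested. She should move the dye to a cysteine at the very end of the extension and remove all free label. Timed samples then go on a Tris-Tricine gel, which is stopped before the front leaves and imaged from top to bottom before staining. A chain is activating when any product, including a tiny peptide near the front, grows beyond that in reactions lacking heparin or enzyme.

Full-length signal should decline in step. Expressed as a fraction of its starting value, it is fitted to F(t) = P + (1 − P)exp(−kt), giving the plateau P and initial rate k(1 − P). Label placement matters less when all fragments are large and well separated.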